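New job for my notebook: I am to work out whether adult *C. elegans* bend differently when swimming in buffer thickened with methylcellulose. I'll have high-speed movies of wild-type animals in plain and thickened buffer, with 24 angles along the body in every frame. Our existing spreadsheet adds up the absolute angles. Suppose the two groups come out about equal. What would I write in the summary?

I couldn't yet write that bending is the same. That sum says how much the body bends, and the kind of bending can change beneath it. Food-deprived adults crawling forward show this during a slow fall in oxygen, when undulation drops and turning grows with only a slight change overall. Such masking hasn't been established for swimming, so I need to look before claiming it or ruling it out.

I'll start by dropping frames with doubtful midlines, watching for coils. Principal component analysis of the pooled swimming postures will give me eigenworms, and both buffers must share that set to be comparable.

Next I'll subtract the time-averaged value of each signed angle and project. Eigenworms one and two rebuild the undulation mode, and what is left makes the turning mode, with the means returned after reconstruction. "Turning" here means leftover body shape, so I mustn't describe it as a count of turns.

Summing absolute angles gives each mode's amplitude per frame. I'll average these and the original total within each animal, compare buffers across animals, and write the summary from all three.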